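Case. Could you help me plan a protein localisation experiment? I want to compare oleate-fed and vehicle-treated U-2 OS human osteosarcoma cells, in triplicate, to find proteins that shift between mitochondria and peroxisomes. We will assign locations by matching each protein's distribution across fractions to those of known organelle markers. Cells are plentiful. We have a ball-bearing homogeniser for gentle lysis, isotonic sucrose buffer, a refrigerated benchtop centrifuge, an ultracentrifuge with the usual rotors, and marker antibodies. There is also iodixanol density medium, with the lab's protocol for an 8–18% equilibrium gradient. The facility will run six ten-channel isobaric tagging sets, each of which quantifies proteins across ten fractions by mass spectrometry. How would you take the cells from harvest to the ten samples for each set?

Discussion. The gradient is tempting because the protocol exists and equilibrium separations resolve many organelles well. But your question depends on one pair having different profiles, so where would those two end up?

From general knowledge of these media, 18% iodixanol in isotonic sucrose is about 1.12 g/ml, while mitochondria typically band near 1.14 and peroxisomes higher still. Even allowing for the gradient reshaping during the spin, both risk collecting at the dense end. A protein could then move between them without changing its profile, although the overall map looked excellent.

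We could develop a denser gradient, but that means fresh optimisation, and association with lipid droplets after oleate could alter buoyancy. Differential pelleting instead depends strongly on size. Mitochondria generally sediment earlier than the smaller peroxisomes, though some labs get clearly separate profiles this way and others do not. Would overlapping pellets defeat us? They shouldn't, because marker matching needs distinct, reproducible distributions and can tolerate impure fractions. Fragile peroxisomes could leak, but gentle homogenisation helps, and spinning successive supernatants avoids resuspending them along the way. Small pellets are manageable because cells are plentiful.

So I would use differential centrifugation, with fairly good confidence. Harvest each oleate and vehicle pair together, wash, and homogenise in cold isotonic sucrose with protease inhibitors. Clear unbroken cells at 200 g for five minutes. Keeping everything at 4°C, spin successive supernatants at 1,000, 3,000 and 5,000 g for ten minutes each, then 9,000, 12,000 and 15,000 g for fifteen minutes each, 30,000 g for twenty minutes, and 80,000 and 120,000 g for forty-five minutes each. Those nine pellets and the protein precipitated from the final supernatant are your ten samples. Solubilise them, then digest and tag equal protein amounts, giving each condition and replicate its own set and assigning locations against that set's markers.

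Since the exact speeds are a judgement and oleate may change organelle size, blot one trial series from each condition for mitochondrial and peroxisomal markers. Adjust the middle spins if the profiles coincide, and send the six sets once they are clearly offset.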